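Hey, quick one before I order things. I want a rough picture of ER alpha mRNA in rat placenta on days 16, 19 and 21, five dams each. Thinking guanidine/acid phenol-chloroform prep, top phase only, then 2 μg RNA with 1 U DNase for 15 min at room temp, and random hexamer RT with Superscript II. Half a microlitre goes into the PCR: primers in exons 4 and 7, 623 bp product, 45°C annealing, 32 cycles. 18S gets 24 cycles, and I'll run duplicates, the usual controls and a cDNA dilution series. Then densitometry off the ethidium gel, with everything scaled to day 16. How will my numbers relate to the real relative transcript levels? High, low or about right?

If the final ratios were wrong despite clean controls, one candidate would be contaminating DNA. However, primers in exons 4 and 7 span three introns and many kilobases, so genomic DNA cannot give the expected 623 bp product from that locus. Acid phenol and DNase reduce it further, and stray amplicon would appear in the no-template and no-RT controls. This explanation is very unlikely.

A second candidate is the PCR plateau, which would pull differences towards one. The 18S reaction is most exposed, since 24 cycles is a lot for such an abundant template. However, the dilution series tests exactly this, provided it covers both products and brackets the samples. Even a flat 18S signal would mainly remove the correction for RT efficiency, because equal total RNA already means roughly equal 18S.

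What those controls cannot see is the tissue sampled. Maternal decidua expresses ER alpha, so uneven carryover could mimic a change with gestation. That would require a substantial, consistent difference in dissection between days, which is unlikely to dominate if the same tissue boundaries are used throughout.

The numbers should therefore be about right as a rough measure of ER alpha mRNA per unit total RNA relative to day 16, with no inherent high or low bias. Changes of roughly twofold or more should be visible, while small ones will be uncertain. Both bands need to weaken proportionally on dilution in unsaturated images. If 18S does not, its template should be diluted or its cycle number reduced.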